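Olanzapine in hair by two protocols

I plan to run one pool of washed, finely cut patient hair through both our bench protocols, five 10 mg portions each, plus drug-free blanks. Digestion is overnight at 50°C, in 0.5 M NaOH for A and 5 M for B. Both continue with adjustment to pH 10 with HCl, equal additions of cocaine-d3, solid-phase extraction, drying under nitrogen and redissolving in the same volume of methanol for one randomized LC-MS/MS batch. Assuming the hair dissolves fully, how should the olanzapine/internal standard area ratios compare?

Your ratio measures the intact olanzapine reaching the source relative to intact cocaine-d3. Complete dissolution tells you that the drug was released, but not that it survived, and a standard added afterwards cannot correct for digestion losses. Even if all the olanzapine were destroyed, you could still see fully dissolved hair, a good internal standard peak and clean blanks.

Olanzapine has an amidine linkage that can hydrolyse, releasing methylpiperazine, and an electron-rich ring system prone to oxidation. The products would not register in the parent transition. Both digests spend the night warm, but B has ten times the hydroxide concentration and a still greater effective basicity. As a rough illustration, if loss is first order in hydroxide and A loses 10%, B would lose about 65%. For the protocols to agree within 10%, A would have to lose only about 1% or less. I can't give the true rate, but I would not expect that much stability from this drug, and once the hair has dissolved, extra alkali has nothing more to release.

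B also carries about ten times as much salt after adjustment, which could change extraction or ionization differently for the two compounds. A proper aqueous cartridge wash removes most of it, so I would rank that as secondary. Cocaine-d3 can itself hydrolyse at pH 10 and inflate the ratios, but this should be similar in both arms if you cool the digests after adding acid and extract promptly.

I expect A to give the higher ratio, with B substantially lower because more olanzapine is destroyed. Use A as your starting point, without assuming that it is lossless. To measure the loss, spike blank hair with olanzapine before digestion and compare it with blank digest spiked after pH adjustment, for each protocol. For quantitative work, shorten the digestion as far as possible and add olanzapine-d3 at the start.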